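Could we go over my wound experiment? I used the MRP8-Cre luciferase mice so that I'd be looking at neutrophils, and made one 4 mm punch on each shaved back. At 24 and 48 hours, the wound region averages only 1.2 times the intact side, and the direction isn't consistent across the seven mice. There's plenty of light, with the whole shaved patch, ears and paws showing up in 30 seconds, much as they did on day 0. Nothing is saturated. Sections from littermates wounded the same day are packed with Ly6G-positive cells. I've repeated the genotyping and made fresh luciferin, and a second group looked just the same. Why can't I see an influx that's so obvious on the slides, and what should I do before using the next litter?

My best bet is that background from the MRP8-Cre driver is hiding the influx. Exposed skin in this cross can glow before any injury, as yours did on day 0, and even a neutrophil-packed site may add little to it. The cause is unsettled: keratinocytes can express MRP8 (S100A8), and neutrophil oxidants and proteases might also impair luciferase.

To check, image excised wound and intact skin immediately after a luciferin injection and euthanasia, separating the wound bed from its rim. Bright intact skin with few Ly6G-positive cells points to skin expression. Contrast that appears only after excision suggests masking by surrounding tissue, including marrow and blood, so try moving the wound away from the spine and pelvis and tightening the region.

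Also exclude germline or early embryonic deletion of the stop cassette, which routine genotyping can miss. Give luciferin to a Cre-negative, reporter-positive littermate. It should be nearly dark, so a similar glow means an inherited deleted allele or the wrong, constitutive reporter line. A dark littermate doesn't exclude embryonic deletion in your Cre-positive mice, so also run a PCR distinguishing intact from deleted alleles on ear DNA from them and their parents, adding liver from culled mice to distinguish skin from widespread deletion. If deletion is widespread, rebuild from verified, unrecombined reporter stock, keeping Cre and the reporter in separate parents.

Less likely, a scab or poor perfusion is dimming the wound. Imaging every few minutes for 40 minutes will reveal delayed substrate arrival, and a transparent dressing limits scabbing.

Hold off wounding the next litter, and pilot a few LysM-Cre reporter mice instead. LysM can give contrast where MRP8 fails, but labels myeloid cells broadly, so keep Ly6G staining for the neutrophil share. It has background too, and its advantage in wounds is uncertain. Since background shifts between sessions, calculate wound minus intact-side flux, divided by flux from a distant patch in the same image. Commit a cohort only if that exceeds baseline and unwounded controls.

Meanwhile, your existing mice can be imaged with luminol sodium salt, about 200 mg/kg intraperitoneally, using a five-minute exposure ten minutes later. It reports myeloperoxidase activity independently of luciferase, but is dim, so leave at least a day after any luciferin.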